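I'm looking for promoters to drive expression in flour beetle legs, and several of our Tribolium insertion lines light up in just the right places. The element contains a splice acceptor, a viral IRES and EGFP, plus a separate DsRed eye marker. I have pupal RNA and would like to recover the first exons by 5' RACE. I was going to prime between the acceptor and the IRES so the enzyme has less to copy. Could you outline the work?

Move all three primers into EGFP's coding sequence. The beetle may splice past your intended acceptor to a cryptic one just before the reporter, removing the IRES and your proposed primer sites. The legs could glow regardless, while RACE fails or picks up a scarce transcript that happens to fit the map. Splice-site scores cannot rule this out.

Counting from EGFP's start codon, try antisense primers at 200–300 for cDNA synthesis, 120–180 for the first PCR and 50–100 for the nested PCR. Check that none matches the eye marker.

Sequence every distinct product, since a band that looks too small may be the informative one. Align outward from EGFP toward the 5' end, mark where the construct sequence stops, and map only what lies beyond. Expect an AG before that point in the construct and a donor at the beetle exon's end. Verify the insertion by flanking PCR, allowing for distant, unannotated first exons.

This primer layout is inferred from limited evidence in another insect. Comparing junctions among your lines will show how Tribolium handles the cassette.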